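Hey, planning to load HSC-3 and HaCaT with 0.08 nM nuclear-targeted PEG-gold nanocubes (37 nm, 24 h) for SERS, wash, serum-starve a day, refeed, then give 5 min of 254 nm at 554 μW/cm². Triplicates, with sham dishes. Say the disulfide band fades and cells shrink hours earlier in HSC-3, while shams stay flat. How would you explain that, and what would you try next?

Your exposure works out to about 166 mJ/cm², a heavily lethal UVC dose, so you are comparing how quickly two badly damaged lines respond. Flat shams argue against gold, starvation or the Raman laser producing the changes alone.

They don't exclude an interaction between gold and UV, and unequal uptake would stop that from cancelling. However, a few thousand cubes per cell would intercept roughly ten square micrometers of a footprint covering several hundred, and you wash away the free particles. That suggests shielding of a few percent, with negligible heating at this irradiance. Any photochemistry at the gold would be competing with massive direct absorption by DNA and protein. A lead of hours would probably need a substantial change in effective dose, so gold is an unlikely explanation.

Starvation may also leave the lines in different states, since HaCaT tends to arrest more readily than carcinoma cells. Earlier entry into S phase could contribute to faster death in HSC-3. At this dose, though, transcription will be severely blocked whatever the phase, so I would treat cell cycle as a possible contributor to a real difference.

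I would read your result as HSC-3 entering UV-induced death, probably apoptosis, sooner than HaCaT under these conditions. Fading over hours alongside shrinkage fits disulfide loss, unfolding and proteolysis in proteins near the cubes, whereas direct photolysis would occur during the exposure. Different stress responses or apoptotic thresholds could explain the timing, although two lines cannot establish a general cancer-versus-normal difference.

Next, I would follow caspase-3/7 activation and annexin V alongside SERS, adding a pan-caspase inhibitor to see whether fading depends on apoptosis. Include gold-free dishes, where I expect the same order of shrinkage. Then try lower UV doses, with EdU labeling and an immediate pyrimidine dimer measurement, to distinguish greater initial damage from a faster response to equal damage.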